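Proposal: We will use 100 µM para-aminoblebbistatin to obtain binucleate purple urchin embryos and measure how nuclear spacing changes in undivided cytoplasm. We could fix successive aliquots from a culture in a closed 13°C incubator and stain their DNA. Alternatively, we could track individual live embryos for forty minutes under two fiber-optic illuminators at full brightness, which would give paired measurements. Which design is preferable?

Review: The designs differ in how much light reaches the specimen while an inhibitor still has work to do. Continuous viewing can disturb a chemically imposed condition, so that the subject changes as you measure it.

You need the cytoplasm to stay undivided. In the live series, returning furrows could separate the nuclei, and you would attribute their spacing to positioning within a single cell.

Choose the fixed series. Although sold as photostable, this drug can stop blocking cytokinesis after 5–7 minutes of intense white light, probably because it is inactivated. No washout is needed, and division may finish. Keep the culture under foil, time it from solvent-treated siblings, and withdraw and fix each aliquot in dim light. Record the sampling times, since nuclear cycles continue, with a delay, while darkness preserves the block.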